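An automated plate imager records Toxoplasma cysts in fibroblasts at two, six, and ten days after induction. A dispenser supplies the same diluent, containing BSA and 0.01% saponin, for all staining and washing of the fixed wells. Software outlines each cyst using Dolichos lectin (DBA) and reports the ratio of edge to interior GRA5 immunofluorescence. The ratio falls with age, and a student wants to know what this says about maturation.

**How can this decline arise?** Older cysts are more detergent-sensitive, so continuous saponin can strip their peripheral GRA5 and mimic inward movement despite uniform dispensing.

**Which wells would test that?** At every age, add wells given 0.01% saponin once for 10 minutes, followed by entirely detergent-free buffers. Edges that stay bright only in these wells indicate extraction elsewhere.

**Why keep other treatments?** Pulsed cysts aged one to three days lack DBA staining. Identify them by transmitted light and a bradyzoite marker, and reveal walls in parallel with continuous saponin, or 0.2% Triton X-100 on day one.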